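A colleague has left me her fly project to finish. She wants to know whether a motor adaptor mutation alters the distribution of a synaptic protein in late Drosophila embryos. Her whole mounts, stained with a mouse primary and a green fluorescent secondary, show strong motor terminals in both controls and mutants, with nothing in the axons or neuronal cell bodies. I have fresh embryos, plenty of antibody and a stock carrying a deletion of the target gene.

The empty control neurons bother me. The protein must pass through them, so her stain is missing that pool and could never show it shrinking. Terminals can accumulate plenty even when delivery is poor. I need detection sensitive enough for the cell bodies and axons, which means enzymatic amplification.

After the primary, I will give five 30-minute washes in PBS containing 0.01% Tween-20, postfix in 4% paraformaldehyde for 20 minutes, rinse and block again. Biotinylated anti-mouse goes on at 1:250 overnight at 4°C, followed by the same washes.

Next I will combine avidin and biotinylated peroxidase from the Vectastain Elite ABC kit, each at 1:100 in block without azide. The mixture stands for 20 minutes and goes on the embryos for 25. After at least four 5-minute washes, they get 20 minutes in fluorescent tyramide at 1:50 in prewarmed amplification buffer. Cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20 serves as the stop and for repeated washes. I will mount in antifade and image entire cells in confocal sections of about 0.8 µm.

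These are starting conditions with only qualitative support from another tissue, so I will try both detection methods on wild type first. I will vary antibody dilution and development time until the faint pool is unmistakable but has not plateaued, then hold everything constant across genotypes.

Amplified haze could fool me. The deletion embryos should lose the cytoplasmic signal, and a tube without primary will reveal secondary sticking or endogenous biotin and peroxidase. If I later amplify a second protein, I must first inactivate the peroxidase and block avidin and biotin.

I will score terminals separately in parallel embryos stained her way, since tyramide blurs fine puncta. Its response is also nonlinear, so I will describe cytoplasm as relatively brighter or dimmer without claiming fold changes.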